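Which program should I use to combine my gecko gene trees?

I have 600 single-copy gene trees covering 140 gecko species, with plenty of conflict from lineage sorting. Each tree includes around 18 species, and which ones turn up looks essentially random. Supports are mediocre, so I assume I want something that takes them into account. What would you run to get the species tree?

Run Asteroid and unweighted ASTER alongside ASTRAL-III on your original trees, and flag clades that conflict. Asteroid is usually the most accurate.

You lack about 87% of species per gene. Hybrid weighted ASTRAL beats ASTRAL-III at 20–60% random absence, but can lose at 80%, even with noisy trees. Above 90%, ASTRAL-III can struggle too, so add Asteroid's splits to its search there. Pattern also matters, as clade-restricted genes would favor support-weighted ASTRID.

These cutoffs rest on limited evidence, which you can check by simulating genes with your own gaps.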